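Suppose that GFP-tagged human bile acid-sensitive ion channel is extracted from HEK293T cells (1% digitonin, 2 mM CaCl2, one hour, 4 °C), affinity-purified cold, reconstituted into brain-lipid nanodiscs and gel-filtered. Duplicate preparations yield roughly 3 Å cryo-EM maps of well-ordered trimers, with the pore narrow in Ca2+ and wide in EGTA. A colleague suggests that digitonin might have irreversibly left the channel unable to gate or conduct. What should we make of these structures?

A cryo-EM map reports the average positions of atoms in the selected particles, so resolution alone cannot show that ions flow. Your colleague's idea does make a prediction, though. If digitonin had irreversibly locked or damaged the channel, we would expect the same pore in both conditions, or disordered membrane helices. Instead, protein extracted in calcium adopts a different, ordered conformation when calcium is removed, and does so in both preparations.

For damage to explain that, it would have to preserve the trimer and a calcium-dependent pore movement while selectively abolishing conduction. Loss of an essential lipid could conceivably do so, but an hour in cold digitonin is a mild extraction, and the channel was imaged after return to brain lipids. The change also runs in the expected direction, since extracellular calcium inhibits this channel and its removal increases current. Nothing here points to detergent injury.

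Could particle selection produce the contrast instead? It can exaggerate how completely a population switches, but it is unlikely to invent reproducible helix movements at 3 Å. The particle fractions in each class will show how representative the maps are.

I would take these as credible structures of a calcium-inhibited closed state and a calcium-free open or open-like state. Check that the wide pore's radius and lining suit sodium passage before calling it conducting. Recordings or a liposome flux assay would strengthen that label, but the digitonin suggestion gives you no good reason to discount the structures or redo the purification.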